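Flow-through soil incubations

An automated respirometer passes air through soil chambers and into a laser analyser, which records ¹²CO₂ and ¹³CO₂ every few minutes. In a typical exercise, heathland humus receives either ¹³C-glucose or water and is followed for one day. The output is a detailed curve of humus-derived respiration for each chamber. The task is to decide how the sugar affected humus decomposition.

However finely it is resolved, a respiration curve records only carbon released as gas. Microbes may switch their respiration to glucose while attacking humus for nitrogen. Native CO₂ can then decline as gross nitrogen mineralisation increases severalfold, so the curve may point in the wrong direction.

A parallel ¹⁵N pool dilution assay is therefore required:

1. Prepare three replicated sets of extraction vessels per treatment, matching the chambers in moisture, temperature and aeration.
2. Mix in about 3 mg N/kg as 99 atom% ¹⁵NH₄Cl.
3. Extract successive sets with 1 M KCl at 0, 4 and 24 hours.
4. Determine ammonium-N per soil mass, M, and its atom% excess, E.
5. Calculate gross mineralisation over time t as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Integrate native respiration over the same intervals, and express both fluxes as amended minus control. Matching signs strengthen a conclusion, whereas opposite signs indicate decoupling. Extra ammonium suggests faster decomposition but may also come from microbial turnover. How widely decoupling occurs is poorly known, so test each new soil.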